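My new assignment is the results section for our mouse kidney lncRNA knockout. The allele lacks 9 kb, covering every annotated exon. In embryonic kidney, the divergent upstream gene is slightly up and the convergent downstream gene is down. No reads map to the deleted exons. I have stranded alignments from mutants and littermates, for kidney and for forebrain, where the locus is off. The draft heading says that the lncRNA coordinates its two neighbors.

I can't keep that heading yet. Empty exons tell me the DNA is gone, but promoters outside the breakpoints could still be firing with nothing to stop them. An earlier start for the lncRNA could send polymerase backward through the convergent gene. A short antisense RNA that lost its end could run forward through the divergent one. That could produce both changes without any normal regulation.

Above all, I need plus-strand and minus-strand kidney tracks for both genotypes, spanning both neighbors, with unique reads and a low axis limit. I'll locate the real starts and ends, using CpG islands as hints, and trace whatever loses its end beyond the junction.

Then I'll test stranded counts in retained windows, from promoter to first breakpoint and from second breakpoint to neighbor. Long reads can establish continuity. Changes in forebrain, if those promoters are silent there, would need another explanation.

Evidence on how often this happens is thin, so my tracks must decide. If extensions appear, I'll write that the allele alters both neighbors and that normal function remains unresolved.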